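A lipid researcher used to human serum would assume that the transporter ABCA1 handles much of the cholesterol that stimulated macrophages release. With mouse serum it handles about a tenth, possibly because its preferred acceptor is scarcer there.

Likewise, CT software built for iodine adjusts for body size as though everything were iodine. Calcium's signal varies less with size, so it is overcorrected, and reads low in sequential abdominal scans. Both expectations impose their source's behaviour on something different.

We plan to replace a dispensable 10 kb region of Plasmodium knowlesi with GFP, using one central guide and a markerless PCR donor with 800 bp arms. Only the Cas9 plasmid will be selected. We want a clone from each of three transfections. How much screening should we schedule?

Any budget based on editing collapsing with distance from the cut is also imported. Imported rules pull forecasts toward their origin. Other organisms are our human serum or iodine, and would have us schedule hundreds of needless clones.

In this parasite the decline is gradual. With each arm 5 kb away, expect roughly 14% edited with 400 bp arms and 55% with 800 bp, although the evidence covers one locus.

1. Keep the 800 bp arms and single guide.
2. Allow two to three weeks for recovery, then measure the fluorescent fraction.
3. If it is near half, screen 8–12 clones per transfection, checking both junctions and loss of the region.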